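How much of a contact must be removed before it stops working? Yeast proteasomes lacking the final residue of their Rpt2 docking tail survive a challenge that breaks up weakened complexes, possibly because neighbouring residues still hold on. Deleting the whole three-residue motif uncovers the defect. A harmless-looking mutation may simply have left enough function behind.

**Worked case**

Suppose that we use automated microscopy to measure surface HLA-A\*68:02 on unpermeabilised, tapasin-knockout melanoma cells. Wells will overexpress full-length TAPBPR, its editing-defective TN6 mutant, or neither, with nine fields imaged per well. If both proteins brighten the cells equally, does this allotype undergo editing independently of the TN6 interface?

That inference treats a local change as a complete loss, although an overproduced protein can achieve much with what remains. TN6 resembles the shortened tail, and bright cells the surviving proteasomes. We risk declaring an interface irrelevant because the assay is satisfied without it.

With HLA-A\*02:01, natively anchored TN6 rescues despite losing binding to folded MHC-I, probably by chaperoning immature molecules. Suspect the same here. A larger lesion could destroy chaperoning and editing together, so change the location instead: the HLA-G transmembrane domain takes TAPBPR to the surface and makes HLA-A\*02:01 rescue TN6-sensitive. Image both proteins in that format beside empty vector, verifying comparable expression. Rescue by wild type alone would show that the interface matters. If both or neither rescue, test exchange using purified proteins.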